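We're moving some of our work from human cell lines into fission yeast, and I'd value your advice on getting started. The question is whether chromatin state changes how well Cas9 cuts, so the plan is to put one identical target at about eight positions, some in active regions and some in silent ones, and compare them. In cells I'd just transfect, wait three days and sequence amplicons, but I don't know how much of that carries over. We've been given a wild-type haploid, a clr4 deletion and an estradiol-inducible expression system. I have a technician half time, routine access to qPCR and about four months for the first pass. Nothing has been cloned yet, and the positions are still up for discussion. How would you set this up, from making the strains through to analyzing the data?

Measure cutting directly by qPCR over hours, because endpoint indels in pombe mostly reflect repair and survival.

1. In month one, integrate inducible Cas9 and one guide. Pilot one active site, titrating estradiol around 10 to 1,000 nM.
2. In month two, insert an identical target with shared flanks, one per strain, at four active and four silent positions (pericentromere, mating-type region, subtelomeres). Verify junctions, then cross in the clr4 deletion, or delete clr4 afresh.
3. In month three, sample three independent cultures at 0, 1, 2, 4 and 6 hours, including no-guide controls. Normalize qPCR across the target to an uncut locus on another chromosome.
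4. Finally, compare initial rates of target loss between genotypes at each position, checking Cas9 levels are similar.

Don't substitute colony survival for qPCR. At subtelomeric sites, cut cells may survive by losing the dispensable tip and recombining at a repeat farther inward, making efficient cutting look like protection by chromatin.

Confirm early by H3K9me2 ChIP-qPCR that silent inserts really are heterochromatic.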